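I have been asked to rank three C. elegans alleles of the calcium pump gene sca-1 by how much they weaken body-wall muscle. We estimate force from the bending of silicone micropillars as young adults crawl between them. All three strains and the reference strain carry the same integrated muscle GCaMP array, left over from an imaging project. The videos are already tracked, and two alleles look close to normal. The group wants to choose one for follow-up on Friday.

These worms have lived with an extra Ca²⁺ buffer in their muscles. It might protect a pump mutant while weakening the reference, and it need not affect all alleles equally. A nearly normal strain could simply be the one that the array helps most. Friday's ranking must therefore be marked as conditional on GCaMP.

The pillars need no fluorescence, so I will cross the array out and recover siblings with and without it for every genotype. I will test them at matched age and temperature on several days.

For each allele, I will compute R = mean mutant force / mean reference force and rank by 1 − R in array-free worms. Then I will estimate R(array) / R(array-free), taking its interval from the genotype-by-array interaction on log force with day included. Values above one suggest masking, and raw forces will show who changed. A GFP-only array would help separate buffering from transgene burden.

I know of only narrow evidence, from human heart tissue. Worms might show no bias or the opposite one, and the crosses will tell me.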